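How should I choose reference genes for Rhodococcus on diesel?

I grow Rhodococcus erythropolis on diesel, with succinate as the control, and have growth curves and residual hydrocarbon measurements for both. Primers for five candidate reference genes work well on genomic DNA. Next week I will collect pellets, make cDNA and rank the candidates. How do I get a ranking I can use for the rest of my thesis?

Best answer: Settle the extraction first, or your ranking may reflect uneven RNA damage. The waxy envelope makes steel beads tempting, but they mostly give degraded RNA or none. A large excess of lysozyme works nearly every time.

Drain about 10 mg of wet cells completely, resuspend in 100 µL of 40 mg/mL lysozyme without detergent, and hold at 37 °C for one hour. A routine brief, dilute digestion can fail. Add the lysis buffer from a silica column kit and finish as the kit directs. Do not switch to TRIzol, which performs badly after this digestion. Treat with DNase, include controls without reverse transcriptase, and look for sharp 23S and 16S gel bands at a ratio near 1.4–1.5.

The procedure comes from one laboratory, so try your kit on both carbon sources. Whether transcripts shift during that warm hour is unknown, and small shifts matter for reference genes, so compare with cells stabilized at harvest. Then rank your candidates with geNorm or NormFinder, using only intact preparations.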